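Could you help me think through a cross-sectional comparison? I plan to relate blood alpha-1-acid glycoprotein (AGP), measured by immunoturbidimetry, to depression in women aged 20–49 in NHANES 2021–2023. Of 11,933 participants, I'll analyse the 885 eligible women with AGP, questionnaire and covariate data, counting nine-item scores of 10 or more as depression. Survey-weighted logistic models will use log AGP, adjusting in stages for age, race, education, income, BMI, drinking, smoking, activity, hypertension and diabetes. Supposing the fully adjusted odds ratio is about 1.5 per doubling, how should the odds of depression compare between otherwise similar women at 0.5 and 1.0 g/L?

Let's start with the 885. Most of the drop from 11,933 reflects age, sex and who had blood measured. To create the association, excluding incomplete records would have to depend jointly on AGP and depression, beyond the adjusted covariates. Skipped income or drinking questions are unlikely to do that strongly. We can compare included and excluded eligible women and impute missing covariates, expecting a modest shift.

Now we follow the specimen. Tube walls could adsorb protein, but negligibly at these concentrations. Freezing and thawing do little to a protein as stable as AGP. The assay's polymer enhancer can precipitate other material, and lipids scatter light, but dilution, blanking and BMI adjustment limit any resulting bias. Antibody recognition should vary little with AGP's glycans, and a proportional calibration error cancels in a doubling. None of these plausibly tracks depression enough to explain the result.

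Going from 0.5 to 1.0 g/L is exactly one doubling, so we expect about 1.5 times the odds of depression, or 50% higher odds, assuming the log-linear fit holds. For illustration, a 10% probability would become about 14%. This is an adjusted association with a score of 10 or more, and it doesn't tell us which came first.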